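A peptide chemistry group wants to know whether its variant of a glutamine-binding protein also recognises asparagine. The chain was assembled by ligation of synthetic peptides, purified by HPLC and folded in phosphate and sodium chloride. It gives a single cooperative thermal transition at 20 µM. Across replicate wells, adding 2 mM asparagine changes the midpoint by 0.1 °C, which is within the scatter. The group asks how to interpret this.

Ligand binding favours the folded state, so we measure ΔTm = Tm(with compound) − Tm(without). Reading this simply assumes initially vacant sites. Cell-derived protein can violate that assumption: only about KD/(KD + [empty protein]) of a captured metabolite is free to leave, so tight ligands persist, and negatives need retesting after repeated dialysis.

This chain, however, was made chemically and folded in plain salts. No host or medium supplied a ligand, so stripping is unnecessary. Apply the usual threshold of about 2 °C and report no detectable stabilisation by asparagine.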